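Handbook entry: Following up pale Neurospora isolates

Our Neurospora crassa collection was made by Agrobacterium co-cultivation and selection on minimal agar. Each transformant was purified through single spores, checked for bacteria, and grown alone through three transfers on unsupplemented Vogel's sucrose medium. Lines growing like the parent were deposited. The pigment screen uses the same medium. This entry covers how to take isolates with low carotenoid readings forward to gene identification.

Nutritional mutants can crowd a hit list when colonies go straight from selection plates to rich medium. They may have been fed by bacteria or untransformed hyphae during selection, and they later score low because they cannot grow in the assay. Our deposited lines have already grown repeatedly, pure and alone, on the unsupplemented screening medium. That history excludes a nutrient requirement as the explanation, so proceed with ordinary pigment genetics.

1. Repeat the assay in three independent cultures, with the parent in each batch. Match inoculum, age and illumination, since light and development both affect carotenoid accumulation.
2. Extract equal amounts of tissue in dim light and express pigment per unit dry weight. This makes samples comparable and limits pigment loss during handling.
3. Record an absorption spectrum, and examine reproducible hits by HPLC. Accumulation of a precursor suggests a blocked enzyme step, while a fall in all carotenoids suggests an early block or altered regulation.
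4. Compare illuminated and dark-grown mycelium, and note conidiation. A strain may look pale because it responds poorly to light or makes few of the orange conidia.
5. Determine insertion number and recover the flanking DNA by TAIL-PCR or genome sequencing. Check both borders, because integration can delete or rearrange neighboring DNA.
6. Cross to wild type of the opposite mating type, and score resistance and color in the progeny. Transformation can introduce unrelated mutations, so the pale trait should travel with the marker before you invest in the tagged gene.
7. Restore an intact copy of the candidate gene, or delete it independently in the parent. Linkage alone does not establish which gene causes the trait.

Enter the pigment profile, insertion site and confirmation result in the strain record, so that later users can distinguish established assignments from provisional ones.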